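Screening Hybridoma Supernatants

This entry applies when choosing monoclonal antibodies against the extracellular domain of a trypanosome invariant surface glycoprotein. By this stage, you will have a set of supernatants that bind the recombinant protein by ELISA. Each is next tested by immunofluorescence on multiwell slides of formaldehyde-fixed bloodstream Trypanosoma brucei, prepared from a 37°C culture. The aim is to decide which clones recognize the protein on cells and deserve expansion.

1. Chill the culture with five volumes of ice-cold buffer (PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose). Warm fixation apparently seals the surface coat over shorter proteins, making good clones look negative even with Triton.
2. Spin, wash and resuspend at 0–4°C to remove serum without rewarming.
3. Add one volume of ice-cold 6% paraformaldehyde for 10 minutes at 0°C to preserve antibody access.
4. Validate each slide batch with a known ISG-70 antibody, because coat staining succeeds either way. Other targets may behave differently, so compare both fixation temperatures before discarding clones.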